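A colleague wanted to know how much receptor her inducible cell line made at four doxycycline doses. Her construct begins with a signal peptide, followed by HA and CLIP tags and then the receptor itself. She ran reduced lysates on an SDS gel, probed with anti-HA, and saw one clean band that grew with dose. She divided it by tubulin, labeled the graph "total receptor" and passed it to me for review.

That band may be only the immature minority. With this tag arrangement, anti-HA can miss the predominant mature, N-glycosylated receptor even after denaturation. I asked her to repeat the blot with an anti-SNAP antiserum that recognizes CLIP, adding parental cells and cells given about 6 µM tunicamycin throughout induction. Receptor bands are absent from parental cells, and the mature one is the slower band that tunicamycin replaces with a faster one. She should plot (mature + immature) / tubulin, subtracting background first. Evidence comes from one construct, so anti-HA remains usable if both antibodies give matching patterns on her lysates.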